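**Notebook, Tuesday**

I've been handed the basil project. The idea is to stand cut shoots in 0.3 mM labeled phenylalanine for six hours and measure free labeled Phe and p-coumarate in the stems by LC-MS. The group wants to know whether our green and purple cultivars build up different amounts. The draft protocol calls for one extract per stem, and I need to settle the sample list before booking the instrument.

One extract per stem could hide a lot. In four-week-old Col-0 Arabidopsis cut just above the rosette, this feed makes both labeled compounds around twenty to thirty times more concentrated in the lowest 2 cm than above it. If basil behaves similarly, I'd dilute the signal, and a cultivar with more upper stem could look less labeled for that reason alone. I have to check that in basil.

Why would label collect there? The Arabidopsis base has higher lignin-pathway enzyme activity and consumes Phe. That much is known, and it suggests the base might capture label from the xylem. But the wounded, submerged end could instead load directly from the medium while xylem-borne label travels on to leaves and flowers. The cause is unsettled, and a profile won't resolve it. It doesn't alter my plan, since mixing unequal segments dilutes the richer one either way.

For each cultivar:

1. I'll feed three replicate sets at the planned dose and duration, matching cut position and immersion depth, and refilling as needed.
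2. I'll dip spare shoots briefly as a carryover control.
3. I'll rinse everything three times, cut consecutive 2 cm pieces, pool by position within each set, and weigh the pools.
4. I'll measure both compounds in labeled and unlabeled form.
5. If the dipped control is high, I'll improve the rinsing and start again.

Even labeling, well above the control, would let me keep one calibration range. A steep fall means separate extracts and separate standards, with one-twentieth of the basal concentration as my first guess for the center of the upper range.

I'm booking the profile run first. If either cultivar shows a steep fall, I'll compare their bottom 2 cm segments and describe the result as a comparison of fed cut ends.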